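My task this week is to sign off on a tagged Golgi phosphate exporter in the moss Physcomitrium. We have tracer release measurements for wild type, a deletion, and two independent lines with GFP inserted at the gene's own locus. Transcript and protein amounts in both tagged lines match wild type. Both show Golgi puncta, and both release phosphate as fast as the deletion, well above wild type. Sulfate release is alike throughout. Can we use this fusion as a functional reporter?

Release from whole cells adds together all exit routes, so its meaning depends on how much transporter is present and where. Missing Golgi activity apparently leaves phosphate to be secreted. A large surplus of active protein can produce equally high release, probably by spilling into the plasma membrane. If these were strong overexpressors, I could not tell which I was seeing.

Here, though, the tag is at the endogenous locus, and both transcript and protein are at normal levels. There is no surplus to blame. These lines are already the right material for judging function, and I can make the ordinary comparison.

For each replicate, I will divide medium counts by the sum of medium and tissue counts, then compare genotypes at matching times. Two independent lines resemble the deletion, and normal sulfate release argues against general leakage. I therefore read the fusion as failing to provide normal function. The puncta only tell me where it goes.

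I will not approve this reporter. I will ask for another tag position or linker and put that through the same assay.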